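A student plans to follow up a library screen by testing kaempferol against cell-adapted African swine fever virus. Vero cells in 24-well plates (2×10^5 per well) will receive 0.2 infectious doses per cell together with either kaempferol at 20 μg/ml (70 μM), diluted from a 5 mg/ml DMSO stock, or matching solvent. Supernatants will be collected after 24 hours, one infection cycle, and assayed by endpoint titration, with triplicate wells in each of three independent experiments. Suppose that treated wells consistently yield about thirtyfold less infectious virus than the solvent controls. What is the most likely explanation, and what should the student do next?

My first thought is whether the treated cells are simply too unwell to make virus. A thirtyfold fall means losing about 97% of the yield, so cell loss alone would require destruction of nearly the whole monolayer within a day. Kaempferol at 70 μM can slow proliferation, but established Vero monolayers are fairly robust, and I would expect at most a modest viability loss over 24 hours. Even losing a third of the cells would explain only about a 1.5-fold drop. Subtler stress could cost more virus than cells, so viability is worth measuring, but general damage is an unlikely explanation for an effect this large.

I also wonder about what else accompanies the treatment. The stock is diluted 250-fold, giving 0.4% DMSO, which Vero cells tolerate and the controls share. Some kaempferol will carry into the titration, but the endpoint should lie several tenfold dilutions out, where the compound is around or below micromolar levels. Neither is a plausible source of a thirtyfold difference.

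The most likely explanation, I think, is that kaempferol really inhibits the production of infectious virus, by about 1.5 log in one cycle. Because it was added with the inoculum, the experiment does not tell me which step is affected, or whether the target is viral or cellular.

Next I would have the student run a dose–response series alongside uninfected cells treated identically, to obtain inhibitory and cytotoxic concentrations and a selectivity index. Cell counts or ATP would be suitable for viability, since kaempferol can reduce tetrazolium dyes directly. Time-of-addition experiments, plus preincubation of virus with compound followed by dilution, would then distinguish effects on particles, entry and later replication, supported by viral DNA and protein measurements. After that, the effect should be confirmed in porcine macrophages, the natural host cells, under the appropriate containment.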